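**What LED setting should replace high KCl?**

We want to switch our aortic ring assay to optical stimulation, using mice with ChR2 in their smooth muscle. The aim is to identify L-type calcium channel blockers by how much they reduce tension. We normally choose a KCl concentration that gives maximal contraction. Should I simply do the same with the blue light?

No, because at several mW/mm² these rings contract nearly fully even when L-type channels are blocked, so you could miss real blockers. Use fresh rings at 0.05 mW/mm² of 470 nm light, measured at the tissue, and expect about a third of maximal force.

Nifedipine abolishes contraction below about 0.1 mW/mm² in aorta from one ChR2(H134R) line. When setting up your rig, compare rings with and without 1 µM nifedipine across intensities, and stay where it removes at least 95% of tension. Keep that positive control in every run.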